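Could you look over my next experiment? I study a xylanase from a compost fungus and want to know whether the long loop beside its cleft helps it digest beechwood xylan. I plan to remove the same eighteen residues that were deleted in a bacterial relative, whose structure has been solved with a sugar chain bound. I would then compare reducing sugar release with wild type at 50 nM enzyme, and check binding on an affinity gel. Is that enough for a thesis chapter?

A deletion reports the loss of everything removed, including any ordered residue at the loop's base that positions the substrate. One such residue can make a dispensable loop look essential, while the rest of the cleft keeps your affinity gel looking normal.

Start by locating both endpoints on the bacterial structure. Mark nearby residues that touch the sugar, and find their counterparts in your enzyme.

Then order your constructs together. Make the main one a deletion of the flexible, variable middle that spares all those contacts. Pair the eighteen-residue deletion with a version that puts back only the suspect boundary residue, or trim the deletion from each end separately if there is no obvious candidate. Finally, mutate each suspect to alanine in the full-length xylanase.

Replace your single concentration with a series from about 1 nM to 1 µM, and compare the amounts that release equal sugar.

If the middle deletion and add-back work well but the alanine mutant does not, credit the hinge. If sparing the hinges still leaves a folded enzyme impaired, the body probably helps. Limit either claim to this substrate and assay.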